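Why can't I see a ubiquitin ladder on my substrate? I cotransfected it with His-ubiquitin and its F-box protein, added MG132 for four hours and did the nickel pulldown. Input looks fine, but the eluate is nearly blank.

My best bet is that the pulldown isn't recovering His-ubiquitin conjugates, since a good substrate input says nothing about their expression or capture. Reprobe the input and eluate for His, or the eluate for ubiquitin. You should see a strong high molecular weight smear.

If the smear is in the input only, fix the binding or elution. EDTA, DTT, excess imidazole and low pH are the usual culprits. Lyse in 6 M guanidine, 100 mM sodium phosphate and 10 mM imidazole at pH 8, sonicate, and bind to about 50 µL of Ni-NTA per 10 cm dish for three hours at room temperature. Wash into fresh 8 M urea buffer, because guanidine precipitates with SDS, and elute in sample buffer with 250 mM imidazole. Load half the eluate against 1 to 2% input, as very little substrate is modified at any moment.

If the input has no His smear, the ubiquitin is poorly expressed. Verify the plasmid and its tag, and make it about half of the transfected DNA.

If the eluate has a good smear, the purification works and you may be missing the modified substrate. Use a gradient gel and wet transfer, keep the top of the gel, and expose the eluate separately from the input. Try another antibody too, since ubiquitination can mask an epitope.

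If it is still blank, the substrate probably isn't being ubiquitinated efficiently. Many F-box proteins need a phosphorylated degron, so supply the relevant kinase or stimulus. Check that the F-box protein is expressed and binds the substrate, and that your MG132, at 10 to 20 µM, stabilizes something short-lived such as p21.

Next time, include a known ligase and substrate pair, plus samples lacking His-ubiquitin or the F-box protein. If nickel remains troublesome, boil the cells in 1% SDS, dilute tenfold into Triton buffer with 10 mM N-ethylmaleimide, immunoprecipitate the substrate and blot for ubiquitin.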